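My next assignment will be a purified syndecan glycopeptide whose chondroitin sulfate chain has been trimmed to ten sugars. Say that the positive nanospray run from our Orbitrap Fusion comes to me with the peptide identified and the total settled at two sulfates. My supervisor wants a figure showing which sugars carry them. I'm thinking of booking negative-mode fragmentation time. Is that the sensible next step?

A figure drawn quickly from the existing run would show positions that I haven't measured. Every arrangement of two sulfates on this chain has the same precursor mass. Positive-mode HCD also sheds sulfates extensively, so a fragment lacking one doesn't tell me that those sugars were originally unsulfated.

When would booking negative mode be premature? That would be when I wanted only the peptide and the total. Trimmed chains like this largely hold on to their sulfates in Fusion nanospray, so I could start with one positive run and count from the precursor. But my supervisor is asking about location, and no degree of survival during ionization makes an intact mass reveal that. Further checks of source loss would add nothing to the figure.

My original idea is the right thing to try. I'll keep the positive data as the peptide evidence, since peptides generally fragment poorly in negative mode. I'll book the session, fragment the doubly sulfated precursor, and mark the positions supported by sulfate-retaining glycan fragments.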